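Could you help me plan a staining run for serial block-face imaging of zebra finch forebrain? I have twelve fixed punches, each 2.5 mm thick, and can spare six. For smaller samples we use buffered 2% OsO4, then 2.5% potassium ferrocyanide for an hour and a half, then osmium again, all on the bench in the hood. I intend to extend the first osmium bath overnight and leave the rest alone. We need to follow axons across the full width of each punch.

Your unchanged ferrocyanide step may leave a gradient that makes axons hard to follow through the middle. Extending it blindly is risky too, since it can wash osmium out of the periphery and, given long enough, cause the tissue to disintegrate.

If you find a validated protocol that fits these punches, use it from start to finish. Otherwise, spend your spares this way:

1. Osmicate all six, and split one to check that its centre is stained.
2. Put the others in buffered 2.5% ferrocyanide at room temperature, removing one each at 90 minutes and at 6, 12, 18 and 24 hours.
3. Finish them identically, including the second osmium bath.
4. Take electron micrographs of each rim and centre. Dim central membranes call for more time. Fading at the rim or around vessels, or a fragile surface, calls for less.
5. Use the earliest time at which axons are traceable in both locations.

Keep the longer times in the series. Although some labs report damage past about 12 hours, 17–22 hours followed by more osmium can give excellent staining in 2 mm brain blocks.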